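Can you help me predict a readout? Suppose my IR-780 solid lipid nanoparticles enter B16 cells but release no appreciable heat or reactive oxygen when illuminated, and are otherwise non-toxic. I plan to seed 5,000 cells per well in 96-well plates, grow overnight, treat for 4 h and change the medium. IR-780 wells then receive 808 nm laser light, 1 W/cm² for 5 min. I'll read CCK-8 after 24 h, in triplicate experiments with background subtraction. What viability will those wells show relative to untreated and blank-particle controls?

CCK-8 reports cellular reduction of WST-8 to a formazan read at 450 nm. With particle heating, reactive oxygen and dark toxicity excluded by the premise, a changed signal would require either an effect of the laser itself or optical interference.

Only the IR-780 wells are illuminated, so direct heating deserves an estimate. Water absorbs roughly 2% of 808 nm light per centimetre. For 100 µL of medium about 3 mm deep, a five-minute exposure gives a rise of roughly 1–2 °C before any heat loss, far short of the sustained temperatures above about 43 °C needed for killing. Melanin in B16 cells adds some absorption, but a sparse monolayer captures little light and sheds heat readily into the medium.

Residual dye could also add absorbance. However, IR-780 absorbs mainly near 780 nm and only weakly at 450 nm, and the medium change removes most extracellular particles. The intracellular remainder should contribute very little beside the formazan signal.

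The illuminated IR-780 wells should therefore show approximately 100% viability, indistinguishable from untreated and blank-particle controls within ordinary assay scatter of roughly 10%. Uptake and illumination alone provide no appreciable means of killing the cells.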